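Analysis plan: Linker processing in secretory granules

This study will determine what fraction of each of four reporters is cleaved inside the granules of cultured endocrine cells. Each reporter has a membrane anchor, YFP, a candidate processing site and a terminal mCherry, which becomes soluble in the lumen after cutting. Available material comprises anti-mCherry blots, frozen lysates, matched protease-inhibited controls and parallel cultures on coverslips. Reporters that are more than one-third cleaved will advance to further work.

Equal numbers of free and fused mCherry molecules need not give equal Western signals. The free form can be detected so weakly that cleavage appears five to nearly ten times too low. We will therefore reject no reporter on its mCherry band ratio alone.

Each lysate will also be blotted with anti-GFP. We will tabulate product over total signal, P/(P + U), by antibody, and interpret disagreement as bias. Independently, we will image the fraction of mCherry lost after permeabilizing the granule membranes, which frees the product while the precursor stays anchored. Inhibited cultures will define background loss.

If complete digestion is achievable, every membrane will carry equal amounts of digested and intact reporter. Their response ratio, k = P(digested)/U(intact), will give the corrected fraction P/(P + kU). Because the bias is sparsely documented and its cause unproven, no outside factor will be used. A k near 1 will justify the simple ratio.

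Advancement will rest on calibrated values or on agreement between the YFP blot and imaging. Unconfirmed mCherry ratios will be labeled as possible large underestimates.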